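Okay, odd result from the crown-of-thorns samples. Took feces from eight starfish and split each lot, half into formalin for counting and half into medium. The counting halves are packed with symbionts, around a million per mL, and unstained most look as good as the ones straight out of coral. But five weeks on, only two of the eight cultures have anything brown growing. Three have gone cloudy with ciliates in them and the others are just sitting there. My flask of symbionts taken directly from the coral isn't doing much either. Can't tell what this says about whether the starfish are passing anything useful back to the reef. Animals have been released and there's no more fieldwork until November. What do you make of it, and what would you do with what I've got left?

Your cultures can't tell you much either way, because the coral control stalled too. Many coral symbionts, especially Cladocopium, grow poorly or not at all in culture, and the ciliate flasks are lost to contamination rather than evidence of death.

Your best remaining evidence is the formalin halves. Dead cells can look intact, but symbionts fixed alive in 10% formalin can still exclude trypan blue, while already dead ones turn blue. Mix three parts suspension with two parts 0.4% dye, wait five minutes, and calculate brown/(brown + blue) per starfish, also noting dividing and degraded cells. The difference may not survive five weeks' storage, so check it with healthy and heat-killed symbionts (Aiptasia will do), fixed and stored likewise. If those don't separate, report intactness only.

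Put the two brown cultures under the microscope, since they could be diatoms. If they look like symbionts, subculture into f/2 without silicate at 26°C under modest light, adding about 5 mg/L germanium dioxide if diatoms are present. Freeze a pellet from every flask now, then compare ITS2 types with the coral control. A match would support survival through the gut, while a mismatch could be a rare symbiont or a free-living hitchhiker.

Keep the quiet flasks another month or two with half changes of medium, checking the bottoms for dividing cells and looking for swimmers in the morning. Try rescuing the ciliate flasks only if intact symbionts remain, by picking cells or serial dilution.

Usefulness ultimately means infecting a host, which dye exclusion can't show, so offer any confirmed cultures to symbiont-free Aiptasia. In November, test fresh feces on symbiont-free anemones or coral larvae, with coral-derived and uninoculated controls, and measure Fv/Fm that same day.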